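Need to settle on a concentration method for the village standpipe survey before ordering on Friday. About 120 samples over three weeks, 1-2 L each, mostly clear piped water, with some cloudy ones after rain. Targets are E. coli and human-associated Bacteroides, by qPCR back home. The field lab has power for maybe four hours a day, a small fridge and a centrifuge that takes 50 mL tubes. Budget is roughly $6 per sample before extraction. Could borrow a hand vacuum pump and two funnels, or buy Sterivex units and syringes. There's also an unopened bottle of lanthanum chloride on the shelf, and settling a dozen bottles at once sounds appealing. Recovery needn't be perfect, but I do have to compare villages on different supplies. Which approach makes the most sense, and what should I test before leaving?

Borrow the pump and funnels, and use 47 mm, 0.45 µm polycarbonate or mixed cellulose membranes. They need no power and fit your budget. Sterivex units are easier to keep clean but usually exceed $6. Skip lanthanum, because recovery varies with water chemistry and could masquerade as village differences.

Collect with thiosulfate, filter the same day and record volumes, using two membranes for cloudy samples. Store them in DNA/RNA Shield or similar, since the fridge will be unreliable. Bleach and thoroughly rinse funnels between samples, and run daily blanks.

Before leaving, spike clear and muddy water with diluted sewage. Time the filtration, check inhibition, and compare both targets extracted immediately and after three to four weeks at field temperature. Pack a spare pump and some syringe filters.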